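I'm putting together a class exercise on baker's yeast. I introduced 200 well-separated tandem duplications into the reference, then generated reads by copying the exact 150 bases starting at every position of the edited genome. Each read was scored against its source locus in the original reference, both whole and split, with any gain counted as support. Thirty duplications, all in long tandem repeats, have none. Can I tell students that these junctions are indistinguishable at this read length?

Yes, you can. That reading is risky with real sequencing, where a distinctive junction may go unsupported because few correct reads cross it. Your reads are exact copies from every position, so each junction is fully covered without errors, and you have already scored them all at the right locus.

Go ahead and report the thirty as giving no split-read signal at 150 bases under your scoring scheme. No investigation of sequencing quality is needed. For the handout, show one junction read aligning unbroken within the original repeat.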